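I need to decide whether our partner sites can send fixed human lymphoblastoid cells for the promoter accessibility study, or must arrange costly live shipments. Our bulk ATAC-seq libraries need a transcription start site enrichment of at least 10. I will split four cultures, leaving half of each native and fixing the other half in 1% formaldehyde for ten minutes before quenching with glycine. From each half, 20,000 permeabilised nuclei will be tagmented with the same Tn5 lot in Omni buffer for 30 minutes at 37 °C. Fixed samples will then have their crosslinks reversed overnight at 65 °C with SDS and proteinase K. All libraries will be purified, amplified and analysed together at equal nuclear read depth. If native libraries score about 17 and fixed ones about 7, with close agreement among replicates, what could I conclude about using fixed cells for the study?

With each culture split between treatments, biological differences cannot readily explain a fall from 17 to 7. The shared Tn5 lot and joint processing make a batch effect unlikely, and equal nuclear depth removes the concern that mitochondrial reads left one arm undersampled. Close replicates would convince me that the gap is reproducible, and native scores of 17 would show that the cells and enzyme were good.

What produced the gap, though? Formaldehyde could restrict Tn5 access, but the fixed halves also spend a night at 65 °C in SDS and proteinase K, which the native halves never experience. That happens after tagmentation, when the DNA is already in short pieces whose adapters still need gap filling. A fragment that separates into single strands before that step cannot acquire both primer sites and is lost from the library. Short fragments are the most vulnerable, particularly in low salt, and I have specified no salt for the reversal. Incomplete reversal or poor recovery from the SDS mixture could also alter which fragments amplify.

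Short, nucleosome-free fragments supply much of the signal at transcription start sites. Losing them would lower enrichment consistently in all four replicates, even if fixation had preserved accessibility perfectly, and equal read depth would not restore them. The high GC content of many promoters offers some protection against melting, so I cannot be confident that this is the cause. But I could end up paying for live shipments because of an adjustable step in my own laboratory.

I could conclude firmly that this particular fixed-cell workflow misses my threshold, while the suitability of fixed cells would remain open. Even if the reversal proved harmless, I would have tested fixed nuclei only under tagmentation conditions chosen for native ones. Limited experimental evidence suggests that the two respond oppositely to temperature. Native nuclei give better enrichment at 37 °C, whereas fixed lymphoblastoid nuclei do better at 55 °C, by roughly one and a half times. I could not have worked that out from the chemistry, and its mechanism is unknown. It may be enough to reach my threshold, though with little to spare, so I need to see it in my own cells.

Before deciding on shipments, I will tagment paired fixed aliquots from all four cultures for 30 minutes at 37 °C and 55 °C in the same Omni buffer. A native aliquot put through the reversal will settle my concern about losing short fragments. Hotter tagmentation of fixed nuclei also tends to yield more mitochondrial reads, so I will measure those and budget the depth accordingly. The sites can send fixed cells if the hotter reaction reliably scores at least 10, and live shipment stays as the fallback.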